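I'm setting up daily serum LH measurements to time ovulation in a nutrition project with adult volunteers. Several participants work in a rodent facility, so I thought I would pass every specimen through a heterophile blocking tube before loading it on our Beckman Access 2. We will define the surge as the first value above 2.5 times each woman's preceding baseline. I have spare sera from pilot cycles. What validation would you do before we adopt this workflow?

An Access LH reading comes from enzyme label retained on particles bearing goat anti-mouse antibody complexes. Blocking tubes add mouse antibodies, which may interact with those particles. The mechanism is unproven, but treated sera can read falsely high. Most scarcely change, while a substantial minority leap 2- to 40-fold, easily enough to imitate your surge.

I would therefore use untreated serum and refer suspicious specimens to another platform. If you still want the tubes, test them first, since little is known about how often this happens in healthy women.

Split pilot sera from many volunteers, including several free of interference, because a single control could miss a sporadic jump. Run each with and without treatment on both the Access and a Roche Cobas. Graph treated/untreated on a log axis, count doublings and halvings, and flag shifts above 2.8 times your replicate coefficient of variation. A median near one does not establish safety. If any sera jump only on the Access, abandon routine pretreatment. Follow up untreated disagreements beyond the usual platform bias separately.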